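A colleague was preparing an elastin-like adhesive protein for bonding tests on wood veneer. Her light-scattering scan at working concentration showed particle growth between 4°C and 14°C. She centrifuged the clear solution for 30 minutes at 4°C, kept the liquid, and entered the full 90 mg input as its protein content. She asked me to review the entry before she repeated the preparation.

Her spin temperature coincides with the onset of aggregation, where even clear liquid can contain particles that sediment. Most protein probably survived, but nearer 60 mg than 90 mg. A 2-minute spin might keep around 70 mg. These are loose estimates, so she should spin aliquots for 2–30 minutes and calculate pellet product over total product from gels corrected for dilution and volume. She should then use the briefest run that clears contaminants. That comes before trying urea, which at 4 M can stop the protein from precipitating when warmed.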